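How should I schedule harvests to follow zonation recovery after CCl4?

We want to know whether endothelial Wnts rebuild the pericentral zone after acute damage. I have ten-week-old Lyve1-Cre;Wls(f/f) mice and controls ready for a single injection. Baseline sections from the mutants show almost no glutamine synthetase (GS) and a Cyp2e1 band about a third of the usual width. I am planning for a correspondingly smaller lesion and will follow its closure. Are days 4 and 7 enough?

Best answer: You will probably have no lesion to follow. Although Cyp2e1 activates CCl4, injury in this line does not scale with the stained area. Expect dosed mutants to resemble vehicle-treated mutants, while controls develop necrosis and high ALT/AST. Even normal livers spare their outermost Cyp2e1-positive cells. Your residual cells may activate too little CCl4 to die, although that explanation is untested.

The deletion has to come after the dose. Inducing it two weeks beforehand also prevents visible damage.

1. Switch to Cdh5-CreERT2;Wls(f/f), so that zonation is normal when you inject.
2. Give CCl4 on day 0 and follow it with three consecutive daily tamoxifen doses. Put Cre-only controls through the same schedule.
3. Include both genotypes with tamoxifen but no CCl4, since deletion itself alters zonation. Missing GS or Cyp2e1 does not prove that cells died.
4. Check that ALT/AST rise similarly on day 2. Support this with histology and perivenous F4/80-positive infiltrates on days 3–5. If the starting damage differs, you cannot assign later differences to repair alone.
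5. Measure GS, Cyp2e1 and E-cadherin domains around days 5, 7 and 15, against each genotype's own baseline.

Controls should be nearly restored by day 7. Expect mutants still to have almost no GS, a narrow Cyp2e1 band and perivenous E-cadherin on day 15. E-cadherin spreads during normal repair on days 2–5, so only persistence counts as a defect. This driver acts broadly in endothelium and cannot distinguish sinusoidal from central vein Wnts.

The protection rests on few animals, and slight or early injury remains possible. Check your colony in a small pilot with a bleed before day 2. Do not extend the expectation to other doses or lines, either. Other zonation mutants can have reduced or unchanged injury, so each needs its own measurement.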